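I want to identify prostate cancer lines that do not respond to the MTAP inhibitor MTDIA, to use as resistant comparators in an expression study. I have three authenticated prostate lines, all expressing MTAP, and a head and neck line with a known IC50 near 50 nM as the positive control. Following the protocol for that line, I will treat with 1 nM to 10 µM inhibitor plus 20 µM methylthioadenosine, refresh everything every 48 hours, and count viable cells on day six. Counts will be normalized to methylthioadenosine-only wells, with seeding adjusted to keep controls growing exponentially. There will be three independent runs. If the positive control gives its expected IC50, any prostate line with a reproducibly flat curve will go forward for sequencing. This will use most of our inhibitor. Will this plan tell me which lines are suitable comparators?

A flat curve is what earns a line its place in your study, so everything depends on how a sensitive line might produce one. Inactive inhibitor would be exposed by the positive control, and refreshing every 48 hours limits depletion. All three lines express the target. Exponential growth in the methylthioadenosine-only wells also excludes crowding, or complete arrest by the supplement, as reasons for equal counts.

Exponential growth does not tell you how many divisions have occurred, though. MTDIA acts indirectly, by letting methylthioadenosine accumulate and disturbing salvage, polyamine metabolism and methylation. Cells can keep dividing while their existing polyamines and methylated proteins are diluted, so the enzyme may be blocked well before the count changes. Six days was suitable for the head and neck line, but nothing here establishes that interval for prostate cells, some of which grow much more slowly.

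Suppose growth falters only after three doublings. A line that doubles daily then has three days in which to fall behind its control. A line that doubles every two days has only just reached that point when you count it, and looks resistant at every dose. Raising the concentration cannot shorten the delay once the enzyme is saturated. All three runs would agree, the positive control would pass, and your expression study could end up describing slow growth or large metabolite reserves as resistance.

I cannot say that any of your lines will behave this way, but it is plausible enough that I would not spend the inhibitor on a test unable to reveal it. You can afford more time by dropping the highest doses, which consume most of the compound.

As written, the plan would identify only lines that have not responded by day six. I would instead run 100 nM and 1 µM with the same controls, passaging and recording cumulative growth for at least twelve days and six control doublings. Send a line for sequencing only if it keeps pace throughout and accumulates methylthioadenosine, showing that the drug reached its target.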